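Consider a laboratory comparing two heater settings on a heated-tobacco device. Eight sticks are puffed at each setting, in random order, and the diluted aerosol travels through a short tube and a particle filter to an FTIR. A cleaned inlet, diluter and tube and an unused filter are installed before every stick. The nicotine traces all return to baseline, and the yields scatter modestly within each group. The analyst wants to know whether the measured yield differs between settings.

Average all eight sticks at each setting and compare the two means in the ordinary way. Obtain each yield by multiplying total diluted flow by the time integral of background-corrected nicotine mass concentration, with the tail included and both quantities referred to the same temperature and pressure. Report the difference with a confidence interval, for example from Welch's t procedure.

A different treatment is needed when consecutive sticks share an uncleaned sampling path. Condensate from earlier sticks can then take up nicotine from later ones, shrinking its peak and delaying it relative to the volatile gases. Under those conditions, only the opening sticks should be retained. In this laboratory, however, the path is renewed every time. Each stick is effectively a first stick, and deposits cannot build up from one to the next. Excluding the later measurements would only sacrifice precision.

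As with any filtered online measurement, absolute yields should be checked against pad collection and chromatography, because an unused filter can still retain some nicotine in droplets.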